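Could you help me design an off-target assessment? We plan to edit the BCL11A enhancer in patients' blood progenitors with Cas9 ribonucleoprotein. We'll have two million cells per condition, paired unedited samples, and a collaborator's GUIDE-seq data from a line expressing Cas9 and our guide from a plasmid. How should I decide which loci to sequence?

Scarce DNA is the usual concern with patient material, but two million cells should give around ten micrograms, enough for dozens of amplicons.

The harder issue is that your leads come from one setting and your conclusion concerns another. A search reports only what both occurs and gets caught under its own conditions, so its silences may not transfer. Your collaborator's assay can fail to tag occasional breaks, and progenitors may be vulnerable at different loci, perhaps for reasons of chromatin, repair or delivery. Following those data alone could undercount your edits.

Don't treat the plasmid experiment as a worst case. Its hits can all come back negative in progenitors while purely predicted sites show indels, although we don't know how many guides behave this way. Use a tool such as COSMID to list sites with up to three mismatches in the 19 PAM-proximal bases, and add your collaborator's hits. Deep-sequence the entire set in progenitors treated at the clinical dose, judge each locus against its unedited pair, and repeat borderline findings in another patient.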